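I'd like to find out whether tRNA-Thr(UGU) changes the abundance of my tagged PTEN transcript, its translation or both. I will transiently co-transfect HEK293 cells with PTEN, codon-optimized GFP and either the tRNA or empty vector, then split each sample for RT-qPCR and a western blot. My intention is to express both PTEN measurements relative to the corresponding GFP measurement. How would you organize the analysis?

Analyze PTEN and GFP as two separate outcomes. In your system this tRNA raises GFP protein and moves its mRNA onto heavier polysomes, although matching codons are nearly absent. Dividing by GFP could therefore hide a translational gain in PTEN.

Measure each protein against total protein and each transcript against a stable endogenous RNA, then calculate fold changes over empty vector. These references leave plasmid delivery uncorrected, so average independent transfections. Read abundance from PTEN's mRNA fold change, and obtain protein output per message by dividing its protein fold change by that number.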